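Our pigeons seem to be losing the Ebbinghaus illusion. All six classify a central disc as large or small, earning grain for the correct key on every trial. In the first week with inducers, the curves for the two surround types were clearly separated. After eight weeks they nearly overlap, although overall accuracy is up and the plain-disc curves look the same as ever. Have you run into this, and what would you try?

The birds are probably learning to correct for the illusion. Whenever it pushes a disc across the category boundary, reporting what they see costs them grain, so they learn to ignore the inducers or use a separate criterion for each surround. Rising accuracy with unchanged plain-disc curves is just what that predicts.

For a few hundred test trials, I'd return to mostly plain discs and show inducers on about 10 to 15% of trials, rewarding either key on those. Include clearly large and small discs among the probes to confirm they're still judging size. Avoid leaving probes unrewarded, since pigeons can learn that surrounds mean no food.

That removes the pressure but may not undo the learning, so also try a new inducer number or spacing. If the separation returns, the compensation was specific to the old displays. If it doesn't, you'll probably need new birds, trained on plain discs and accustomed to neutral, medium inducers before a few short probe tests.

Over thousands of probes, birds can learn that any peck pays, while freely rewarding only ambiguous sizes still favors compensation. For that, shift each surround's reward boundary by a running estimate of the bird's illusion, relative to interleaved plain discs. Start before compensation develops, and watch for decline, since this is unproven in pigeons.

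Your first week remains the best estimate of the illusion in these six. Plot the separation by session for each bird and report that time course, since pooling all eight weeks would understate the effect.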